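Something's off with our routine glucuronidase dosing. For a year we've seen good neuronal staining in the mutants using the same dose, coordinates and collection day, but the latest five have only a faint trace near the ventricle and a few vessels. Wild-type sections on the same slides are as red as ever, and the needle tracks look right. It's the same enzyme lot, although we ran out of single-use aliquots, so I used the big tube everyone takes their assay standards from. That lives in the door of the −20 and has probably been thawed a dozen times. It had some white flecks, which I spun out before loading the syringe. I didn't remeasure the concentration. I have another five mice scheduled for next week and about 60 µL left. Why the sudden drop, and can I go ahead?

Repeated thawing most likely aggregated the enzyme, so you spun out much of the dose, and what stayed soluble may be partly inactive. Don't dose from that tube as it stands.

1. Measure protein and 4-MU glucuronide activity in the cleared stock against the lot's original values, using free 4-MU as the standard. Low protein means precipitation, while low activity per milligram means inactivation too.
2. Get an untouched vial or fresh prep, confirm its activity and store single-use aliquots at −80.
3. If that can't happen by next week, postpone. Injecting more volume changes your protocol, and the shared tube may be contaminated.

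If the stock assays normally, check the syringe for leaks or blockage. Flag those five mice as suspect doses, and warn everyone using that tube for standards.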